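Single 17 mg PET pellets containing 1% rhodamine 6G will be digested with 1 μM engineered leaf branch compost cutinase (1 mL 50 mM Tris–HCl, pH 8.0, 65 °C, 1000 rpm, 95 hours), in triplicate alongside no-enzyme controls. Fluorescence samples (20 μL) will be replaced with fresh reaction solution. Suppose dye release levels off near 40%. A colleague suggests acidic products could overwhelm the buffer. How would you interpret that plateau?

Your colleague is probably right, and the plateau should not be read as the limit of digestible PET.

At 192 g/mol per repeat, a pellet contains about 88 μmol of repeat units. Digesting 40% releases roughly 35–70 μmol of acid, depending on the proportions of monoester and terephthalic acid. The tube holds 50 μmol of Tris, of which only about 22 μmol can accept protons if the pH was set at room temperature. In that case, warming to 65 °C already lowers the pH to around 7. The acid is enough to exhaust the buffer and push the pH towards 5 or below, where the cutinase works poorly. Replacing 2% of the volume per sample adds little capacity, and the enzyme-free controls won't reveal the problem.

PET crystallisation or enzyme decay could also contribute. Measure the pH at the plateau, then neutralise some tubes, with and without fresh enzyme, to see whether release resumes. Repeat the time course with roughly 0.5 M buffer, a tenfold larger volume or active pH control.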